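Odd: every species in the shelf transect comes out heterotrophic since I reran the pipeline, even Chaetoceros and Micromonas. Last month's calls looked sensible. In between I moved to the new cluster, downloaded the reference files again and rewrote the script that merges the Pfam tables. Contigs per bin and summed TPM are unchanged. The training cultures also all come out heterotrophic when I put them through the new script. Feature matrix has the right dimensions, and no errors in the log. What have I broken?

Your merge script is probably mismatching Pfam identifiers, leaving the classifier with zeros or scrambled features. The failing training cultures put the fault in that shared processing.

- Check version suffixes first, since a new Pfam download can change them and a join can silently fill with zeros. Strip everything after the dot on both sides, and check for names versus accessions.
- Check that column order matches the model's feature list, and reindex explicitly.
- Confirm that scaling and log transformation match training.

Run one culture's old Pfam table through both scripts and compare the matrices, including nonzero counts. If they match, restore the old references, then the package versions. Keep that culture as a test for future reruns.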